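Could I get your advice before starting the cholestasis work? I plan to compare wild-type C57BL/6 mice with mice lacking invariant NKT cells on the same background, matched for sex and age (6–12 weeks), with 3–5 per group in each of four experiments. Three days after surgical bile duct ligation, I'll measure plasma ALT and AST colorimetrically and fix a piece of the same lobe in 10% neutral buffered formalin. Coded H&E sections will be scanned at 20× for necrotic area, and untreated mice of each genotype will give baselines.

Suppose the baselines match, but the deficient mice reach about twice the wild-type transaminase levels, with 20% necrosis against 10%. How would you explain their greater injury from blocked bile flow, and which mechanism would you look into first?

Your untreated baselines can't reveal effects that appear only after surgery, so I'd first consider what the procedure adds. Ligation makes plasma jaundiced, and bilirubin can disturb colorimetric readings, while haemolysis during collection raises AST. However, the dilution usually needed for such high activities, together with sample blanks, should leave optical interference far below twofold, and neither effect could double necrotic area. Formalin and processing shrink tissue, but similarly in both groups, with little effect on an area fraction.

Anaesthesia, laparotomy and the suture also cause some stress and inflammation. To explain your result, they would have to kill an extra tenth of the liver in one genotype, which is unlikely without vascular damage. A few sham-operated mice would establish their contribution.

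The knockout itself may remove more than intended. CD1d deletion also eliminates type II NKT cells, and the original Jα18 knockout has a narrowed T cell receptor repertoire. Conventional antigen-specific responses should contribute little within three days, although other innate-like T cells could matter. I'd check which line you have and use iNKT reconstitution to confirm the attribution later.

The likeliest explanation is that iNKT cells restrain the inflammatory damage that follows obstruction, and I'd investigate neutrophils first. Retained bile acids and leaking bile injure hepatocytes and induce chemokines, recruiting neutrophils whose oxidants and proteases can enlarge bile infarcts over this period. Losing iNKT regulation, possibly through altered Kupffer cell signalling, would amplify that response. Measure Ly6G-positive cells, CXCL1 and CXCL2, including within the first day, since extra neutrophils at day three could simply follow extra necrosis. Check bile acids to see whether the cholestatic burden is comparable. Then deplete neutrophils with anti-Ly6G in both genotypes, verifying depletion with an independent marker. If they drive the excess injury, the gaps in transaminases and necrosis should largely close.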